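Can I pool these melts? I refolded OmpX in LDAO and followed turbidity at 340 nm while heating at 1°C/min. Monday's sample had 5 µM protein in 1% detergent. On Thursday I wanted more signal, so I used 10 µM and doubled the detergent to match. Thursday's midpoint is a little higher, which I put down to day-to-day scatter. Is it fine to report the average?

Keep them separate. Equal detergent-to-protein ratios do not make scans comparable. Doubling both concentrations can raise the midpoint, apparently because added detergent protects more than added protein harms, even when micelles already far outnumber proteins. Evidence for this is narrow, so test it with one refolding batch. Scan 5–25 µM protein at 1% LDAO, then scale both together from 2.5 µM in 0.5% to 20 µM in 4%. Plot midpoint against concentration for each series, since the first may fall while the second rises. Average only runs sharing both concentrations and heating rate.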